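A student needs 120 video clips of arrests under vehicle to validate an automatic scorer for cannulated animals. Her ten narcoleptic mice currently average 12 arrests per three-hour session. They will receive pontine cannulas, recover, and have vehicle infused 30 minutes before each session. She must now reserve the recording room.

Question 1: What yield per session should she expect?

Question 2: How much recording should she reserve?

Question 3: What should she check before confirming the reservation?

Answer 1: Pontine cannulation with vehicle infusion just before recording can nearly abolish arrests. She should expect about 5% of the present yield, or 0.6 clips per mouse per session.

Answer 2: She needs 120 / (10 × 0.6) = 20 sessions per mouse. The unoperated rate would wrongly suggest that one suffices.

Answer 3: The percentage is weakly established, and values of 10% and 2% imply 10 and 50 sessions. She should film a few mice before surgery, after recovery alone and after vehicle, then book using the measured vehicle yield.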